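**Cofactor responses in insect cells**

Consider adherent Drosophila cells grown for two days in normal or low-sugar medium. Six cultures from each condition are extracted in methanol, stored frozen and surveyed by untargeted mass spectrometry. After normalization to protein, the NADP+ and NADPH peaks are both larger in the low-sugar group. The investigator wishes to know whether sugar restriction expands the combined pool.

These data cannot settle even the direction of change. Both cofactors can degrade or interconvert during ordinary extraction and storage. Because diet alters extract chemistry, losses and ion suppression may differ between groups, however consistent the replicates. How often this reverses a result is poorly known, so test it directly.

First inspect nicotinamide riboside, pentose phosphate intermediates and products of NADP-dependent reactions. A conflicting pattern is a warning, although a compatible one proves little.

The essential step is to measure new cultures under conditions that preserve both forms, since calibrating stored extracts cannot restore lost material. Grow about five replicates per medium, with extra wells for protein and recovery tests. Remove the medium and immediately add cold 40:40:20 acetonitrile:methanol:water containing 0.1 M formic acid. Leave on ice for about three minutes, then neutralize with roughly 9 µL of 15% ammonium bicarbonate per 100 µL. Timing matters because the acid that halts enzymes also gradually destroys NADPH. Centrifuge cold and perform targeted LC-MS that day, using a fresh calibration curve for each form. Ideally, include isotope-labeled standards at extraction.

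To validate the procedure in insect cells, extract spare wells from both media with solvent spiked with one cofactor at a time. Recovery equals (spiked result − unspiked result) / amount added. Look for the spike appearing as the other form, and require any recovery gap between groups to be much smaller than the claimed effect.

Express each total as (moles NADP+ + moles NADPH) / protein. Plot the replicates, both individual forms, and the fold change with its confidence interval. Where the assays conflict, adopt the validated result and disclose the conflict.

A disputed result also needs independent support. If the pentose phosphate pathway is implicated, label overnight with [1,2-13C]glucose. Lactate M+1/M+2, corrected for natural abundance, approximates oxidative pathway flux relative to glycolysis, which informs on NADPH production but does not measure the pool. Where possible, test whether adding sugar reverses the response.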